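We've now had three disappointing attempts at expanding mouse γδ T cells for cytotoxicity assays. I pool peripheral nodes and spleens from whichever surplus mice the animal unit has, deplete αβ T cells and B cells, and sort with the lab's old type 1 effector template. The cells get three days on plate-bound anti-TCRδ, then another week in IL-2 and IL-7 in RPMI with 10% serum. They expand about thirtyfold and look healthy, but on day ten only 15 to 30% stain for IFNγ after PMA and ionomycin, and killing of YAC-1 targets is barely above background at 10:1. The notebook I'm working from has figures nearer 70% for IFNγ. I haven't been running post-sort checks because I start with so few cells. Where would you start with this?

My best bet is that you're growing IL-17-committed γδ cells. They're plentiful in peripheral nodes, expand preferentially in IL-7 and are poor killers, which would explain healthy cultures failing both readouts. Add IL-17A to your next IFNγ stain, with RORγt if you have it. A large positive population would largely settle it.

Then check what that template actually gates, and which strains you were given. If "effector" means CD44 high and CD62L low, as it might for αβ cells, it enriches for the IL-17 subset. An NK1.1 gate can too, since it favours IFNγ-biased cells in C57BL/6J but CD27-negative, IL-17-biased cells in FVB/n. Drop that gate for FVB/n, and plot NK1.1 against CD27 before trusting it in other strains.

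I'd sort TCRδ-positive, CD27-positive, CCR6-negative cells, favouring the CD45RB-high fraction, and reset the gates with fresh controls. Rerunning just a couple of hundred cells will reveal a badly wrong sort. Surplus mice may also be old, and IL-17 cells come to dominate the nodes with age, so ask for 6 to 12 week olds of the notebook's strain.

If IL-17 is scarce, the next suspect is too little type 1 drive. Replace IL-7 with IL-15 at 10 to 20 ng/ml, keep IL-2 around 100 U/ml, and try IL-12 at 5 ng/ml for the first three days. I'd split the next CD27-positive sort between old and new conditions in round-bottom 96-well plates. Recovery in both points to the starting cells, while recovery only in the new mix points to the cytokines.

If both cytokine stains stay weak, check the restimulation. Use four hours of PMA at 50 ng/ml and ionomycin at 1 µg/ml with brefeldin A, alongside fresh splenocytes, whose CD44-high CD8 cells should make plenty of IFNγ.

Should IFNγ recover without killing, titrate up to 40:1 and include IL-2-activated NK cells to show that the YAC-1 assay works.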